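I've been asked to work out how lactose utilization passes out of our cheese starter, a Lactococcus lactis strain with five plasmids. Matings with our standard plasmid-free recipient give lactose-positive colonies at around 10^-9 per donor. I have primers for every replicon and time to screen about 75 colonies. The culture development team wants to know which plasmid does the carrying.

With transfer this scarce, one recipient might show me only its favored product. That can happen even among recA⁻ laboratory E. coli, although findings are mixed and I must check whether it applies to lactococci. I'll mate the same donor cultures with three counterselectable lineages, type 25 colonies apiece, and compare them unpooled. Next I'll electroporate each product into a single plasmid-free strain and mate it onward, into both a shared recipient and its original one. Much higher frequencies would suggest that an uncommon rearrangement created a readily transferred plasmid.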